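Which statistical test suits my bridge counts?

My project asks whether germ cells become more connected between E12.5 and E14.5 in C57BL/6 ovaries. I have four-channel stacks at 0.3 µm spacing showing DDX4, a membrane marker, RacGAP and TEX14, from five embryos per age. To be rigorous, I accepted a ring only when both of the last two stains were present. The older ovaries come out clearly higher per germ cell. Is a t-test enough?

Recount before testing, because your acceptance rule can create that difference. TEX14-positive bridges are a subset of RacGAP-positive ones, so demanding both amounts to counting TEX14. That protein is added gradually, and you can expect it on only about half of bridges at E12.5, against some nine in ten at E14.5. An unchanged network would appear almost twice as connected.

Your existing stacks are sampled finely enough to fix this.

1. Turn off the TEX14 channel and mark every RacGAP ring, or bar if seen from the side, that joins two germ cells.
2. Follow each candidate through the stack with the membrane channel. RacGAP also marks ordinary midbodies and remnants, so this is where to be strict. Call the accepted total B.
3. Turn TEX14 back on and grade those bridges as absent, partial or complete. Early labeling appears as patches on the ring's inner layer, while later labeling usually forms a full outer ring. Add partial and complete together to get T.
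4. Count the germ cells in that same volume to get N.
5. For each ovary, calculate B/N for abundance, 2B/N for connections per cell and T/B for the maturing or mature fraction.
6. Check that almost every TEX14 bridge also has RacGAP. If many do not, troubleshoot the staining.

Now compare the ages, using one value per embryo. Welch's t-test is reasonable, run separately on B/N and T/B. Your original measure was T/N = (B/N) × (T/B), so these two comparisons show where its rise came from. If only T/B rises, your finding is bridge maturation.

The fractions I quoted have a narrow evidence base and may shift with antibodies and staging, so rely on your own T/B. Also avoid claiming that every RacGAP-only ring is open or will persist, since fixed staining cannot establish either.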